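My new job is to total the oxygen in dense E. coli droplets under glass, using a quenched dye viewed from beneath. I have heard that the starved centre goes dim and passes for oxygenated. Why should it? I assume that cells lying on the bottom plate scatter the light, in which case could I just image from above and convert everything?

The anoxic centre does fill with immotile cells, dim and inflate the total. Scattering by settled cells is my best guess at why, but the extra cells along the light path might be enough, and then viewing from above may not help. Either view needs checking: sealed, deoxygenated dye must read zero both without cells and with settled cells at core density. Until mine passes, I will trace the core in each bright-field frame, report it as inferred anoxic, and total only the swimming shell.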